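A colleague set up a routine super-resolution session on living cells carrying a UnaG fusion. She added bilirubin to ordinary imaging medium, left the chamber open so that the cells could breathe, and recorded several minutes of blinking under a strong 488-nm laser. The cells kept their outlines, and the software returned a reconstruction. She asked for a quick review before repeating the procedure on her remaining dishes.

Add an oxygen scavenger before continuing. Air makes UnaG switch off roughly five times faster, costing photons, and prolonged intense light can freeze cells that still look intact. Scavenging preserves blinking and, together with bilirubin, protects the cells. Use phenol-red-free, high-glucose DMEM containing 75 mM HEPES (pH 8) and 2% w/v glucose, freshly supplemented with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. Survival has been established only for Cos7, so watch your own cells' internal movement and viability for several hours afterwards.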